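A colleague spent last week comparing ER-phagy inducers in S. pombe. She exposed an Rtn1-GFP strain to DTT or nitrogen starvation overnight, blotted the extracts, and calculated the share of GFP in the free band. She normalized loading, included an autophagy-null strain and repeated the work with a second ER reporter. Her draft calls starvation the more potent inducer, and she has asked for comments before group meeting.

The draft's ranking is unresolved. Her measure requires working vacuolar proteases, and DTT can inhibit them. ER that has already reached the vacuole may therefore remain in the full-length band, lowering the DTT score enough to flip the order. Both reporters share this weakness, and neither loading normalization nor the null strain can detect it.

She should keep the blots as a test of autophagy-dependent processing, then set up untreated, 10 mM DTT and nitrogen-free cultures for parallel sampling, initially at 12 hours.

The most valuable addition is a direct count of captured cargo. For this she needs fsc1Δ cells, in which a fusion defect leaves autophagosomes in the cytoplasm. After fixation with 1% glutaraldehyde and 4% potassium permanganate, thin-section electron microscopy shows those holding a membrane ring as double rings. She should record double rings per cell across more than 50 consistently selected cells per condition. Counting every autophagosome together would mix in bulk autophagy.

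Since appearance alone identifies the cargo as ER, she should also delete yep1 in that background. The selectivity of this deletion is disputed. Disappearing double rings argue for specificity only when ordinary autophagosomes survive under the same treatment, so both need counting.

Next, she should add Cpy1-mCherry to her original strain to mark the vacuole lumen. After subtracting background, she can divide green fluorescence in vacuoles by that in the whole cell and deduct the untreated value. Uncut reporter still glows, although this estimate lacks validation and varies with vacuolar pH.

The revised draft should rank by capture and delivery, with cleavage shown separately. If DTT leads by microscopy but trails on blots, impaired degradation is a plausible, unproven explanation. Support for such reversals is limited, and starvation may really be stronger at her dose and time. These measurements will let her check.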